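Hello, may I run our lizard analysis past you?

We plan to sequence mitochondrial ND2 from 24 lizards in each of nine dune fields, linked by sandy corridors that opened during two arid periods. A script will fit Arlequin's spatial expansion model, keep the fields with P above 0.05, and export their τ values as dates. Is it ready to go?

Sample size is what people usually ask about, but 24 comfortably exceeds the ten you need per field.

I'd hesitate because your script never questions how many events there were. An untested premise passes its error to whatever is estimated, often without spoiling the fit. A voltage dye calibrated with exaggerated sodium and chloride permeabilities likewise gives a tidy curve and an inflated sensitivity.

Your premise is a single expansion. If both arid periods left peaks in the mismatch distribution, τ will tend to report whichever dominates each field, and your P filter may catch nothing. One shared past could emerge as widely differing dates.

Have the script draw observed and fitted curves for every field, plus a pooled plot. If two nonzero peaks recur, hold the dates until you've compared the data with 1,000 simulations each of one and two expansions.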